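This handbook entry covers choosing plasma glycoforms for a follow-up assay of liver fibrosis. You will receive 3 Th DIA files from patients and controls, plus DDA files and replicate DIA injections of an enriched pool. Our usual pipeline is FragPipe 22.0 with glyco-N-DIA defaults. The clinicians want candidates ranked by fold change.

This pipeline admits only UniMod-listed glycans to its library, so almost half of the identifications may never become candidates, however many runs or glycans you add.

1. Establish coverage by searching DIA directly in Byonic, which should go deepest. Use MS1-derived precursors, two per scan, with 10 ppm precursor and 20 ppm fragment tolerances. Require a 1% false discovery rate per run and repeat detection to limit chance hits.
2. Skip the shortcuts, because DIA-Umpire finds only about a quarter as much and MSFragger handling DIA as DDA finds virtually nothing.
3. Divide exported by identified unique peptide-glycan pairs, overall and per composition, because losses are poorly characterized. Look up vanished compositions in the builder's UniMod table.
4. Try extending that table or using a builder that accepts arbitrary masses. Both repairs are untested, as is MS1 quantification of direct hits, so confirm that restored glycans receive quantities. Otherwise, label the ranking as partial.
5. Check shortlisted Y ions and monoisotopic peaks, because two fucoses and one sialic acid differ by just 1.02 Da.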